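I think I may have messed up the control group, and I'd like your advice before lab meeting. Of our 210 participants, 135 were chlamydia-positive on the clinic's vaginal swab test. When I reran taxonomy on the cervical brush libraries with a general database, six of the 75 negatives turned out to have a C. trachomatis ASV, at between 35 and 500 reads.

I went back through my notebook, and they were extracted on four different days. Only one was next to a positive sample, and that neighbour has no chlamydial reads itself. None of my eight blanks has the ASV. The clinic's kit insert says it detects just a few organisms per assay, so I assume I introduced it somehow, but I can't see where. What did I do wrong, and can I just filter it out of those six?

You probably did nothing wrong, and I wouldn't filter it out. Clean blanks, separate days and no chlamydia-rich neighbour argue against extraction contamination. I'd consider these, in order:

1. Most are real infections the clinic missed. The insert describes sensitivity for organisms reaching the assay, and a vaginal swab can miss a cervical infection. With about 64% of your cohort infected, even a test catching 95% of infections would leave roughly six infected women among 75 negatives. Check whether both specimens were taken on the same day, and ask about recent antibiotics.

2. Reads crossed over during library prep or sequencing. Look for shared indexes or PCR plate positions beside strong positives, especially without unique dual indexing.

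3. Samples or results were mislabelled. Check the six against the original clinic reports.

4. The ASV is misassigned. BLAST it and see whether it matches the one in your confirmed positives.

Reads alone aren't proof. The deciding test is replicate C. trachomatis qPCR, ideally with a different target from the clinic's, on fresh extracts of a second cervical specimen or the original brushes. Include blanks, known positives and women negative by both methods, since similar positivity in those women would undermine the confirmation. Existing DNA will do, but can't exclude extraction contamination.

Reclassify confirmed cases as infected, keeping their clinic labels for a sensitivity analysis. Clinic positives without reads stay positive, because 16S is less sensitive overall.

At lab meeting, present the six as probable missed infections awaiting confirmation. Until then, run the analysis with and without them, since deleting the reads would only hide possibly infected controls. Tell the study clinician now, because these women may need retesting and treatment.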